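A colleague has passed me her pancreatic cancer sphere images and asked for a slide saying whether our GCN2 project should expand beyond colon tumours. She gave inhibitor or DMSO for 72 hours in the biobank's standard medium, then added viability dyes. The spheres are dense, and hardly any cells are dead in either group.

A quick slide saying "pancreatic spheres are resistant" could credit the tumour with protection supplied by the medium. The biobank recipe contains Y-27632, which can cancel the three-day core killing caused by GCN2 inhibition in colon spheres. With little evidence, and mixed results elsewhere, I have to find out whether pancreas behaves likewise.

I'll wash three-day-old compact spheres and compare inhibitor against DMSO twice, once with Y-27632 and once without. The DMSO spheres must tolerate its loss and keep a similar size and density. Ordinary rich medium will do, as dense cores become short of nutrients unaided.

Three days later, I'll quantify dead-cell dye in cores and rims as integrated density − (object area × mean background). A drug effect that emerges only without the additive would indicate masking, and I'd confirm apoptosis with cleaved caspase-3.

TP53 is often mutated in pancreatic cancer and seems necessary for this killing, so I need genotypes and a responsive wild-type control. Continued survival calls for checking that starvation-induced ATF4 is blocked. Glutamine withdrawal stays a side experiment, given conflicting reports of death and protection. For now, my slide will say that sensitivity is unresolved.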